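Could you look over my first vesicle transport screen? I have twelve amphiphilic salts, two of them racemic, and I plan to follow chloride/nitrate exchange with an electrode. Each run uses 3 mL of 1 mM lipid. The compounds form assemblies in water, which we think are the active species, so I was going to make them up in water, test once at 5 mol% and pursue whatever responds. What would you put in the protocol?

The change that matters most is to make your stocks in DMSO. Compounds like yours can move chloride when added from DMSO and yet do nothing detectable from plain water, so your plan could discard real transporters. Treat any aqueous negative as unsettled until you have repeated it from DMSO.

Make up all twelve at 5 mM in the neat solvent, and pipette straight into the stirring suspension. Don't dilute into buffer on the way.

Open at 10 mol%. To get the aliquot, multiply the dose fraction by lipid concentration and suspension volume, then divide by stock concentration. For you, that is 0.10 × 1 mM × 3 mL / 5 mM, or 60 µL, about 2% DMSO.

Then work upward, because half efflux may take upwards of 15 mol%. Use bigger aliquots of the same stock, since a stronger one may aggregate differently. Run DMSO alone at each volume, and stop when it makes the vesicles leak. A Hill fit of corrected efflux at 270 seconds against dose will give you the 50% point.

Give the two racemates an extra check, as DMSO doesn't always keep such mixtures from aggregating. Take quantitative proton NMR spectra at 5 mM with an internal standard. If the integrals fall short, suspect large aggregates.

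Please test my advice, too. It comes from a single family of salts, and other labs have had mixed outcomes. In a pH-gradient assay, 95:5 water/ethanol can give much the same potency as DMSO even though the compounds aggregate in it, and we can't yet explain the contrast. Pick a few representatives and compare DMSO, water and water/ethanol in your electrode assay, at equal doses on one vesicle preparation. If they differ after subtracting blanks, delivery matters.

Keep testing the aqueous formulation if your application needs it, and quote stock solvent and concentration with every potency you publish.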